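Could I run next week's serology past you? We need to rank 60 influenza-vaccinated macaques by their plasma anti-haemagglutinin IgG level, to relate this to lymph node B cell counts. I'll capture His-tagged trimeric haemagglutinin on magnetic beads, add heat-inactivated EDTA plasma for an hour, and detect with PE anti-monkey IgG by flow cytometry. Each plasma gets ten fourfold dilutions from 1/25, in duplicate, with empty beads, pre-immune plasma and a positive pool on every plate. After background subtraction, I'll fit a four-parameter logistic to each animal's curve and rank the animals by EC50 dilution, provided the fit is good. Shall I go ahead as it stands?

Your dilutions run from 1/25 to about 1/6.5 million, which should take even the strongest responder down to background. Empty beads and pre-immune plasma cover nonspecific binding well, and with the usual wash before detection, free IgG will not soak up the PE reagent.

I paused over the EDTA, since it can strip nickel or cobalt from His-capture beads. At 1/25, though, you have only about 0.2 to 0.3 mM, and it falls fourfold at each step. Any antigen loss should be confined to the first well or two, where it could depress the top of a curve while leaving the dilute end alone.

What concerns me more is what the EC50 measures. It tracks concentration nicely when every sample climbs to the same ceiling, as preparations of one monoclonal do. Your animals make polyclonal mixtures, and their ceilings can differ with the number of epitopes they cover and the competition from IgM or IgA. A separate fit measures each animal against its own maximum. Imagine one plasma levelling off at 100 units with an EC50 of 1/1,000, and another at 25 units with an EC50 of 1/2,000. The second ranks higher, yet at 1/20,000 the first deposits about twice as much IgG. Both fits could be excellent, so your quality criterion would not catch it. Weak responders that never level off will also have poorly determined midpoints. If epitope breadth varies with lymph node B cell numbers, the error could distort the very relationship you want.

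So go ahead with the bench work, but rank by the dilution at which each curve crosses one fixed fluorescence value, set clearly above pre-immune background and well below the lowest responder plateau. Titrate the positive pool on each plate and express the titres relative to it. The plateaus may prove similar, in which case the two rankings will agree, but I am confident the common threshold is the better measure of IgG level, and it needs no further animal samples.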